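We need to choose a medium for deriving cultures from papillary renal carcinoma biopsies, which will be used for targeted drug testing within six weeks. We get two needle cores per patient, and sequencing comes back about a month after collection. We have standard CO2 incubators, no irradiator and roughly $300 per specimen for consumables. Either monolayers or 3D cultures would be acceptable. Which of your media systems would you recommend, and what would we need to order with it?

I don't sell media, but I'd use monolayers in feeder-free F medium with Y-27632, which suits small samples and needs no irradiator. Shared across specimens, these supplies should fit your budget:

1. For the base, order F-12 and DMEM (3:1), with 5% FBS and Primocin.
2. Supplement with 10 µM Y-27632, 10 ng/mL EGF, 5 µg/mL insulin, 0.4 µg/mL hydrocortisone and 24 µg/mL adenine.
3. For handling, get collagenase, DNase I, collagen I coating, TrypLE and freezing medium.
4. For testing, get white 384-well plates and CellTiter-Glo.

Order a little HGF too, since papillary tumors often carry MET alterations and may still need its ligand. The benefit here is uncertain and sequencing comes late, so add 250 ng/mL to half the wells from first plating and compare growth and tumor content.

The main risk is normal kidney epithelium, which thrives in this medium and can outgrow the tumor. Have pathology confirm tumor with a touch preparation, trim normal tissue, digest gently and plate densely in small wells. Save DNA at each passage so that, when sequencing arrives, you can check cultures for a patient-specific mutation or chromosome 7 or 17 gain before trusting drug results.

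Test in weeks four to five, with Y-27632 removed and EGF reduced, since EGF can mask MET inhibitor sensitivity. Run MET inhibitors with and without HGF, each against its own vehicle control. Expect some biopsies to fail.

Matrigel organoids are worth trying if cells attach poorly, though they cost more and also grow normal cells. With unusually cellular cores, testing a few drugs on fresh clusters in the first week largely avoids overgrowth.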